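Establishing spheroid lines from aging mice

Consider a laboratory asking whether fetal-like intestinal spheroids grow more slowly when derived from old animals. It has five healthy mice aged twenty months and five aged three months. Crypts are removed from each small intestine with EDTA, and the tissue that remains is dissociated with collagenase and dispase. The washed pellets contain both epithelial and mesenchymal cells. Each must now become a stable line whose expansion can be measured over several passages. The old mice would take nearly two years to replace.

The customary move is to embed each pellet in Matrigel, as for crypts, but this produces spheroids from only about a third of animals. With groups so small, chance failures could pass for an effect of age.

Reliable derivation depends on letting cells attach before they are enclosed. A bed of 150–200 µL Matrigel is solidified in each well of a 24-well plate. Cells are applied in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium and left for one hour at 37°C. The fluid is then withdrawn, and 100–150 µL Matrigel is set over them. Laying a cell–gel mixture on the bed is not equivalent, since it omits attachment.

Cultures receive 500 µL ENR with 10 µM Y-27632 for 48 hours and basal medium thereafter, because spheroids left in ENR tend to darken and shrink. Cysts appear in about six days and can be passaged in conventional domes. True spheroids keep growing once the mesenchyme is lost.

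Most or all animals should be productive. Support is limited to one laboratory, so compare both formats on replaceable mice first.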